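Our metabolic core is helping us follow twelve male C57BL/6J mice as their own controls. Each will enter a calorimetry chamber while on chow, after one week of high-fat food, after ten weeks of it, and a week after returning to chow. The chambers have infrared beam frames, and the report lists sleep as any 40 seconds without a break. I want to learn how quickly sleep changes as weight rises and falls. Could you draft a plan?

Add EEG/EMG at all four visits and make it your sleep measurement. The chamber's sleep figure comes from beam breaks, which can conceal the extra hour or two that obese mice sleep daily. Resetting it to 20, 30 or 50 seconds is no remedy. Using each mouse as its own control does not cancel an error that changes with its condition. Also, sleep can reach roughly obese levels within a week of high-fat feeding while activity remains high, so beams could misdate the change.

1. Implant the electrodes early enough for full recovery before baseline. If possible, include mice kept on chow to separate diet from age.
2. Confirm that the setup allows normal weight gain. Tethers combined with sparse bedding and no nesting material can prevent it. Consider telemetry, with video tracking if you need movement outside the chambers.
3. Summarize EEG sleep and beam counts separately for each mouse and visit, by light phase and in two-hour bins. Call the counts locomotor activity. A visit without EEG cannot establish a sleep change.
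4. Fit each outcome as: outcome = intercept + a × current weight + b × percentage weight change, with a random intercept for mouse. Use a consistent interval for the change, such as the preceding week. Wake time may follow both predictors while activity follows only weight.
5. If you hope to use the chamber's score later, calculate bias = chamber sleep − simultaneous EEG sleep for every mouse, visit and phase. Mean bias at a later visit minus mean bias at baseline is the error in that comparison, and it must be small beside the effect you expect. Test any tuned threshold on different mice.

The evidence is confined to males of this strain and supplies no correction factor. Longer thresholds and other sensors are untested, so put them through step 5 before trusting them.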